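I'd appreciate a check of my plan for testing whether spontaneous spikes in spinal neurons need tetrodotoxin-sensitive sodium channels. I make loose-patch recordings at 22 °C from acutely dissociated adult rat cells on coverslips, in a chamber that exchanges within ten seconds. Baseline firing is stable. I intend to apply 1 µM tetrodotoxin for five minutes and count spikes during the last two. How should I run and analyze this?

Your five-minute application is suitable. Exposure becomes a serious concern when a slowly acting drug must reach cells buried in thick, cool tissue, as with ZD7288 in adult spinal slices, where block can take well over an hour. Your neurons are dissociated and directly exposed to a rapidly exchanged bath, and tetrodotoxin acts quickly at the outer mouth of the channel.

Record ten minutes of baseline and take the last two as control. Switch to drug without changing flow or temperature, then measure minutes 3–5 as planned. Divide that rate by control, and call the cell inhibited if the ratio is 0.2 or less.

Interleave vehicle applications of the same duration to check for rundown. Monitor the seal and spike shape so that you do not mistake a lost recording for silence, and attempt washout, since returning spikes strengthen the interpretation.

Silencing would show that the spikes require tetrodotoxin-sensitive channels. It would not single out persistent sodium current, because the drug also blocks the transient current that generates the spike.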